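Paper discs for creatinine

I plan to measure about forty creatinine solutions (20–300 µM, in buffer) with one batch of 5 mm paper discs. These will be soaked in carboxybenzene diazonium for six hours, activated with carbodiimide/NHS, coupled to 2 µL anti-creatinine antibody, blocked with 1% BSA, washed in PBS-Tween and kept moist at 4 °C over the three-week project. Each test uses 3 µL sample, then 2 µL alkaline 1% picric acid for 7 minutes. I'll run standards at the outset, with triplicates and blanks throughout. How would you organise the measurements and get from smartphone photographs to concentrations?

Each 3 µL sample delivers 60 to 900 pmol of creatinine. The antibody concentration is unstated, but 2 µL at a typical 1 to 2 mg/mL provides only about 25 to 55 pmol of sites, so most creatinine remains free over most of the range. No wash follows sample addition, so that free material stays on the disc. Alkaline picrate then arrives in large excess, roughly 90 nmol, and the alkali should release the bound fraction too. The colour therefore comes from an ordinary Jaffe reaction on essentially the whole sample.

This makes antibody deterioration during storage a minor concern. Under-reading would require uncaptured creatinine to be removed, and no step removes it. Even complete loss of binding should change little. Adding a wash would discard most of the analyte and flatten the curve.

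The real escape route is liquid leaving the paper. Five microlitres can exceed what a 5 mm disc absorbs, especially when already moist. Consistent blotting beforehand and a non-absorbent support keep the reacting liquid together. Finally, the product must be seen against yellow picrate. The change will be faint near 20 µM, so the standards must establish the quantification limit.

The plan can proceed, without a wash after the sample. Bring discs to room temperature, run a blank and about six standards spanning 20 to 300 µM in the sample buffer, and stagger additions so that each photograph is taken at seven minutes. Use a light box, locked exposure and white balance, and a white reference. Average a fixed central area, calculate log10(blank intensity/sample intensity), and choose the blue or green channel according to which resolves the standards better. Fit the curve, interpolate each triplicate mean, and report weaker signals as below the limit. Include low and high check standards each session, recalibrating if reagent or lighting drift moves them.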